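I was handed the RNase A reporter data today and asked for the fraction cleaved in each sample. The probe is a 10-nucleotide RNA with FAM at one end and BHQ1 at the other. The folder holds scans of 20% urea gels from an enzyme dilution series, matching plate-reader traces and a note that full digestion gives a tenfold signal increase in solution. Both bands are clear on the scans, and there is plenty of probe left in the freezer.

My first need is the relative brightness of the two species in the gel. The tenfold figure is tempting, but BHQ1 can lose most of its quenching during denaturing PAGE, and intact probe can end up more than half as bright as product. A FRET calculation would miss that too. The likely explanation is chemical modification of the quencher, though I cannot treat that as proven or assume a particular loss for our probe.

How much could this matter? If the true ratio were two, a half-cleaved sample would give two units of product signal for each unit of substrate signal. Leaving it uncorrected would give 67%, whereas correcting by ten would give 17%. Borrowing the solution value is much the larger mistake.

I will proceed as follows:

1. I will rerun the samples with no-enzyme and inactive-enzyme controls, identify intact probe by mobility and scan before staining. A bright control band is no reason to reorder the probe, since quenching has to be judged in solution.
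2. I will include equimolar intact and fully digested standards. After background subtraction, digested intensity divided by intact intensity gives my factor, f. An equally loaded single-turnover time course could also supply it, but standards are simpler here.
3. I will measure product P and intact substrate S in every lane and calculate P/(P + f × S).
4. I will check P + f × S across equal loads. If it climbs with cleavage, my factor is too low. If it sinks, my factor is too high or I am losing material.
5. I will subtract the inactive control from each plate trace and scale the trace to the gel fraction at a matching time, because the last reading may not represent completion.
6. I will compare gel and plate rates for a timed reaction in the same buffer, expecting reasonable agreement.

I will label f as valid only for this probe and gel protocol.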